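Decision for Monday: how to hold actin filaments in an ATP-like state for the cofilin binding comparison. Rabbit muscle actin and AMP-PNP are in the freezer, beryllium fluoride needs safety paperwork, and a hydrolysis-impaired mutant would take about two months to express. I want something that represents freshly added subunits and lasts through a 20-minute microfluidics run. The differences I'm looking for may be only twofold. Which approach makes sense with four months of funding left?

I'd use your rabbit actin, polymerized in ATP and held in the ADP-Pi state with phosphate in every solution. New subunits hydrolyse ATP within seconds but release phosphate over minutes, so ADP-Pi represents most of the young filament that cofilin encounters. Continuous flow maintains it for the whole run, and you can start on Monday.

Use 50 mM potassium phosphate at pH 7.0 in place of the KCl in your usual buffer. That is well above the Kd of roughly 1.5 mM, although binding weakens at higher pH. Grow filaments from anchored seeds with about 1 µM Mg-ATP-actin, keeping labelling at or below 10%. For the ADP reference, age filaments for 15 to 20 minutes without phosphate and match ionic strength with about 35 to 40 mM potassium sulfate. Check the final pH of both, since salt or pH alone could produce your twofold difference.

The main catch is that cofilin and phosphate oppose each other's binding, so the binding you see may reflect briefly vacant subunits. Compare 25, 50 and 100 mM phosphate with matched controls. If binding keeps falling, report it as an upper limit for ADP-Pi actin. Expect to need much more cofilin than on ADP filaments, so pilot 0.1 to 5 µM. Score domain nucleation and growth separately, with 30 to 50 filaments per condition on at least three days, running each comparison on the same day.

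Submit the beryllium paperwork now as your fallback. Beryllium fluoride binds much more tightly and is the better choice if phosphate protection proves leaky, though it may suppress cofilin binding almost completely. Typical conditions are 0.1 mM beryllium salt with 5 mM NaF, alongside a fluoride-only control.

I'd skip AMP-PNP because it binds actin more weakly than ATP, and incomplete exchange leaves a mixed lattice. The mutant is only worth half your remaining funding if your claim specifically requires uncleaved ATP.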